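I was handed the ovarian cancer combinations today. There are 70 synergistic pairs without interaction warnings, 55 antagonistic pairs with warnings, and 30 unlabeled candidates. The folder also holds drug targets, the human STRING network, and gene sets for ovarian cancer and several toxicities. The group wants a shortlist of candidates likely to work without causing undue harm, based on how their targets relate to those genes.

My first instinct is separation, s = d_AB − (d_AA + d_BB)/2, using mean nearest-neighbor path lengths. But synergistic, unflagged pairs tend to lie closer to disease and toxicity genes alike. Penalizing closeness to toxicity would work against the pairs I want.

Numerous or central targets might explain that, although this is unproven. I can check using the disease genes, unrelated sets, and random targets matched for count and degree, without assuming that correction will flip the direction.

What I need is a measure of which genes the targets preferentially reach.

1. I will keep STRING edges above 400 and pool each pair's targets as seeds.
2. I will iterate p ← 0.5Wp + 0.5p₀ until it converges, where W is the normalized adjacency matrix and p₀ weights the seeds equally.
3. After removing the seeds, I will sort the probabilities and keep everything above the elbow, where the curve is farthest from the line between its endpoints.
4. Positive-tailed, preranked enrichment will give me normalized scores for separate disease and toxicity sets of 5–500 genes.
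5. I will compare the groups by rank-sum tests, looking both ways. I expect disease scores to be higher for synergistic pairs, and general toxicity and liver injury scores for adverse pairs. Cardiotoxicity and neurotoxicity may stay inverted, so I will inspect their overlap with ovarian cancer genes.
6. Inside training folds only, I will select sets that differ as expected and choose cutoffs maximizing balanced accuracy, probably near 1.2. Disease sets vote +1 above the cutoff and −1 below, and toxicity sets do the reverse. I will average within each category, then across both, and shortlist positive scores.

I must check specificity for this cancer, since about half the adverse pairs could slip through on new data, or even all of them. My labels confound synergy with safety, and warnings are mostly generic. Support is also thin beyond kinase inhibitors and taxanes, so I will examine other classes separately.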